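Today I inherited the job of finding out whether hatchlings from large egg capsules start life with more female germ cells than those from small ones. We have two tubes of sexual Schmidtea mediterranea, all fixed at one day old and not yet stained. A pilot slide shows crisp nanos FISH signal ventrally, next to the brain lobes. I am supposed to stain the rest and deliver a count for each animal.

What will qualify as a germ cell? In this patch, nanos alone would give me roughly two and a half times too many, because most cells expressing it lack piwi-1 and are probably somatic. Switching to klf4l would catch only a little over half the cells I want.

So both tubes get nanos, piwi-1 and DAPI. Once nearby neoblasts show that piwi-1 staining worked, I will count nuclei ringed by both signals in single confocal sections and compare those totals. The nanos-only cells, whose identity remains unproven, get their own tally.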